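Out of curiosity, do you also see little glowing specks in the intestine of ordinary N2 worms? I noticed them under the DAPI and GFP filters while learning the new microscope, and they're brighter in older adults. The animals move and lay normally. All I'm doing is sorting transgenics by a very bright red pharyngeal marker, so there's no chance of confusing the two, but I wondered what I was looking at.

Yes, those are almost certainly gut granules, and they're completely normal in N2. They are lysosome-related organelles in the intestinal cells. Their blue glow under the DAPI filter comes from anthranilic acid derivatives made from tryptophan, although older papers often call it lipofuscin. The intestine also shows up through GFP filters, and its autofluorescence generally increases with age, so what you're seeing fits well.

You can carry on sorting as you are. A few things may be handy as you learn the microscope:

- Many of the granules are birefringent, so they sparkle between crossed polarizers, which makes the intestine easy to find even in embryos.
- Dying worms give off a striking wave of blue light along the intestine, called death fluorescence, so an unusually bright, motionless animal isn't one to pick.
- Worms dislike UV and blue light, and long exposures harm them, so stay on the red channel for animals you want to keep.

If you ever work with a faint GFP reporter, use L4s or young adults and compare them with N2 of the same age at the same exposure. A long-pass GFP filter helps by eye, because the granules look yellowish while real GFP looks green.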